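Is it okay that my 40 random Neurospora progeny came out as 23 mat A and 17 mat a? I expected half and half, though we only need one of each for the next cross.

Yes, that is entirely consistent with half and half. With 40 progeny, you would get a split at least that uneven about 43% of the time, and anything from 14 to 26 of one mating type is ordinary sampling variation. There is no need to score more.

Pick a vigorous isolate of each mating type with the genotype you want and an unambiguous mating test, and set up the cross. Freeze a slant of each, plus a spare or two, in case your first pair turns out to be poorly fertile.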